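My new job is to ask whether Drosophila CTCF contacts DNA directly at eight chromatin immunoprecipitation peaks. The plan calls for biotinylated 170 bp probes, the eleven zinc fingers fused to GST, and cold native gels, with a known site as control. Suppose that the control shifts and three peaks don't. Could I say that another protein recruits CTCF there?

I'd be explaining a whole protein's behaviour from a trimmed copy. Trimming can remove contacts or structural support even when the obvious binding surface remains. Bcl-xL without its membrane anchor can stop inhibiting a calcium channel, possibly because the anchor positions it.

My missing pieces are the regions flanking the fingers, which may aid binding or folding. I could end up inventing a recruiting factor to explain my own truncation.

So I couldn't say it. Fly CTCF's fingers miss some sites that the complete protein binds, making those blanks inconclusive. I'll express full-length GST-CTCF in E. coli, check for intact protein near 120 kDa, and titrate from 0.2 µg, adding GST-only and unrelated-probe controls. Only peaks that never shift while the known site does will remain candidates for indirect recruitment.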